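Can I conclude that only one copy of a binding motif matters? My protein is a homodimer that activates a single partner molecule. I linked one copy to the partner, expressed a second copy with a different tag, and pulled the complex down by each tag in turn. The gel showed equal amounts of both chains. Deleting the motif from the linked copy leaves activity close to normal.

Such results arise either because the motif is unnecessary or, potentially, because the complex separates after purification. Partner contacts can stabilize the whole assembly, so even deletions outside the dimer interface can free the unlinked copy. It then forms wild-type homodimers, which may conceal the defect. Your gel only establishes composition at capture.

Measure the mutant's mass by size exclusion with multiangle light scattering, using your assay's buffer and temperature. One species of the predicted mass supports your conclusion. If free dimers appear, withhold it and test the reciprocal deletion, verifying its integrity too.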